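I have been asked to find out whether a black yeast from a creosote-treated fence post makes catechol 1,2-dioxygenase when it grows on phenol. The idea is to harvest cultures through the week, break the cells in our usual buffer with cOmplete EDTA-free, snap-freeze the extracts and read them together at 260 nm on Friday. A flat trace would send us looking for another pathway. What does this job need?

Above all, it needs a different timetable. With Acdo1p, the corresponding enzyme from Blastobotrys raffinosifermentans, that cocktail can take away over 90% of the activity, and liquid nitrogen destroys it. Refrigerating the lysate costs about half in a day. My organism's enzyme may be tougher, but I would have to check that before trusting a flat trace on Friday.

I'll break freshly harvested cells in cold buffer near pH 7.5, with no tablet or EDTA, and go directly to the spectrophotometer. The reaction will contain 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. I'll follow the rise at 260 nm against blanks lacking extract or substrate. A known-active bacterial extract can confirm that the assay works, although it cannot vouch for my lysis buffer, since its sensitivity may differ.

Should proteolysis demand an inhibitor, I'll divide a fresh extract, compare water with inhibitor at our normal dose and exposure, and accept it only if the rate holds. I am booking the instrument for every harvest day.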